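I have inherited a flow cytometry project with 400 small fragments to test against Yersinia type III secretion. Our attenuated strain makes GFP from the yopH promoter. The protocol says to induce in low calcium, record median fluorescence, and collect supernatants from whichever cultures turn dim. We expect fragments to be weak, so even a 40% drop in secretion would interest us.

However precise the cytometer is, I would be measuring transcription. That falls through feedback, apparently only once secretion drops by roughly 70%. A fragment giving 40% could look untreated, leaving a looser gate nothing to catch.

I will therefore assay supernatants for every fragment, using YopM–β-lactamase and nitrocefin. I will score density-corrected signals as 1 − (fragment − null)/(vehicle − null), where null is a nonsecreting mutant, and advance reproducible decreases regardless of GFP. Evidence for the threshold is thin, so I will also titrate a partial inhibitor against secretion gels.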